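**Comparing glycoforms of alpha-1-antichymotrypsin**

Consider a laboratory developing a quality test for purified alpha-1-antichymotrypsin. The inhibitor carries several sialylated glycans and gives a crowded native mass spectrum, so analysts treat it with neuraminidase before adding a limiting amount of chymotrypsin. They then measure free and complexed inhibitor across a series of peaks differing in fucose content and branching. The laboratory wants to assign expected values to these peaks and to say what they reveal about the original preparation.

A digestion that simplifies a spectrum may also alter function. In M1V alpha-1-antitrypsin, core fucose survives neuraminidase but stops favoring elastase complexes, apparently because it acts through the sialylated glycan tips. Thus, a retained sugar does not guarantee a retained effect.

The outcome must be established for each protein and variant. Assay untreated and fully desialylated aliquots with an identical substoichiometric protease dose, in at least three independent experiments. Pair resolved peaks differing only by one fucose (146 Da). Compute R = complex intensity/free inhibitor intensity and F = R(monofucosylated)/R(non-fucosylated) for each treatment. Merge two references only if F and its uncertainty fall within the assay tolerance around one.

Antichymotrypsin should be expected to need separate references. Even after desialylation, it forms more complex with one fucose or extra branches, and less as antennary fucose increases. Copying the shared reference that suits desialylated M1V would conceal these differences.

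Where the untreated spectrum cannot be resolved, state that the values apply only to desialylated inhibitor. They cannot establish how the original glycoforms compare.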